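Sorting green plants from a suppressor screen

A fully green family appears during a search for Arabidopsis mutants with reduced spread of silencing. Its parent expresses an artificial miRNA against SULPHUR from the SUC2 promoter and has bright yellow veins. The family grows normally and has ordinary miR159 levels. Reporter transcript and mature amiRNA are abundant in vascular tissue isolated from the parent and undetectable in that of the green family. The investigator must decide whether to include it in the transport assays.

The usual first move is to set such a family aside as having lost reporter expression, and here that is correct.

More caution is needed when source cells still make the RNA. Phloem delivery can then preserve SUC2 halos despite defective secondary plasmodesmata, which justifies retesting with an epidermal ATML1 reporter. Likewise, a moderate fall in amiRNA can accompany a true transport defect, so the ratio between receiving and producing tissues should be compared with the parent's.

In this family, however, the producing tissue contains neither the transcript nor its product. No halo remains to conceal anything, and a tissue ratio would have no measurable denominator. Normal miR159 argues against degraded samples or a general failure of miRNA processing. The missing signal fully accounts for the green leaves.

Record the family as an expression failure and omit it from the transport assays. If the cause matters for stock keeping, genotype the insert to see whether it is missing, damaged or intact but inactive. Then continue with families that still produce the amiRNA.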